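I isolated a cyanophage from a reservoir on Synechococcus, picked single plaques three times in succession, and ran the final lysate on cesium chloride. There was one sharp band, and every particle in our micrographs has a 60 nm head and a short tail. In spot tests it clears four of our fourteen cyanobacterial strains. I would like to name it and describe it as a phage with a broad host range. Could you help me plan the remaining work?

First find out how many phages are in the tube. Plaque picking assumes that phages separate independently, a gradient sorts by density, and micrographs show only size and shape. Two lookalike phages with different genomes can pass all three together, so your four strains could be the combined hosts of both. Evidence for such persistence is thin and its frequency is unknown, so check your own stock.

1. Treat particles from the stock you spotted with nuclease to remove free DNA, then extract and deeply sequence the packaged DNA.
2. Assemble all clean reads de novo and inspect every viral contig. This step matters most, because keeping only the best contig would hide a second phage.
3. Count complete genomes. Separate circular assemblies, each with its own terminase, portal and capsid genes, indicate separate phages. Compare coverage and search unmapped reads for a minor member. If one genome explains essentially all viral reads, you have one phage within the detection limit and can go to step 6.
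4. If there are several, design specific primers for each, for instance in the large terminase gene, and test lysates from several fresh single plaques. Propagate and resequence any with just one marker. If the markers stay together, report co-occurring phages.
5. Look for integrases, repressors and excisionases, and run the same PCRs on uninfected Synechococcus to check for a resident prophage. Lysogeny genes alone would not explain the coexistence.
6. Confirm productive infection of all four strains by dilution plating or a rise in titer. For a mixture, add genome-specific quantitative PCR to see which member increases over the inoculum, since plaque counts cannot tell you.

Hold off on the name. For now, write that the stock showed one morphotype, cleared four of fourteen strains, and may contain several phages.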